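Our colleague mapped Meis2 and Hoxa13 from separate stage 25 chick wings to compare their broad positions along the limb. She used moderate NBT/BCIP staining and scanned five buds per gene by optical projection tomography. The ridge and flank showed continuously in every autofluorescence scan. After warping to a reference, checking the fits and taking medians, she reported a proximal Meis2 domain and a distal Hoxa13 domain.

Her reading is sound. Maps like these mislead when dense stain conceals a thin epithelium used for landmarks, whose signal then spreads into the tissue beneath and creates false overlap. Here the ridge and flank remained visible in every specimen, so the warps had their anatomical guides. She is also describing large territories, with no claim about which of two touching layers expresses a gene. There is no reason to repeat the work with fluorescent detection. She should present the median maps and report the two domains as planned.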